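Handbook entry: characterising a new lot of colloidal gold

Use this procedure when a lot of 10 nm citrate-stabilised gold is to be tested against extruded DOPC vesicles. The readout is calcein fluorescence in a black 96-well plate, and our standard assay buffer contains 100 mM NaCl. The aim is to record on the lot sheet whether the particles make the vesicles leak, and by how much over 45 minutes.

A quick run in standard buffer would put "causes leakage" on the sheet and leave out half the cause. DOPC vesicles leak rapidly when this gold and NaCl are combined, while either on its own has a negligible effect. The buffer blank therefore stays flat even though salt is essential to the result.

1. Prepare one vesicle batch in 50 mM calcein, 3 mM citrate, pH 6.5. Sharing a batch keeps preparation differences out of the comparison.

2. Gel-filter into 500 mM sucrose with 3 mM citrate. This removes free dye and supports the vesicles osmotically without introducing NaCl.

3. Prepare both sucrose medium and standard saline. When the sheet must distinguish ionic from osmotic effects, adjust both to the measured internal osmolarity and note their final compositions.

4. Plate each medium with and without gold, in triplicate, at 250 μM lipid. This is the essential step, because only the sucrose wells with gold show what the lot does without added salt.

5. Read for 45 minutes at 494 nm excitation and 514 nm emission. Calcein brightens as it escapes and is diluted.

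6. Add 10% (v/v) Triton X-100 and read after 30 minutes. Lysis gives the signal for complete release.

7. Subtract the gold-free control for the same medium, then normalise to the Triton maximum. This removes each medium's background and puts the results on a common scale.

8. Compare the media, expecting rapid release in saline and almost none in sucrose. The low sucrose signal is not explained by dye quenching or by sugar protecting the membrane. If both are flat, check the gold dose, binding and Triton response, since the saline wells should leak.

9. Enter two values on the lot sheet so that later users can choose the relevant one: release by gold in saline, with its NaCl concentration, and release by gold in sucrose.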